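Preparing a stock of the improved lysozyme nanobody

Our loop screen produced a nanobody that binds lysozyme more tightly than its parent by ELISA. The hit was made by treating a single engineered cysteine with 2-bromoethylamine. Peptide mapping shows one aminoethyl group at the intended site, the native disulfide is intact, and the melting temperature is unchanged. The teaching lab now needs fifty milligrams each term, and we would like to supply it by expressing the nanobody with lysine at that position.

1. Note how the side chain was installed, because the route determines what was assayed. Hits made by adding a thiol to dehydroalanine contain D and L forms, and their advantage may vanish in an all-L encoded protein. This hit came from direct alkylation of cysteine sulfur. Its alpha carbon was untouched and remains L, so that concern does not arise.
2. Make the lysine mutant by ordinary mutagenesis and verify the plasmid. Lysine shares the hit's configuration and charge and has nearly the same length, which makes it the sensible production candidate.
3. Purify a small batch and check its mass and size-exclusion profile, since degraded or aggregated protein would distort the binding measurement.
4. Run the customary ELISA titration against the parent and the hit. Replacing sulfur with a methylene group slightly changes geometry and basicity, so the mutant gets the same confirmation as any conservative substitution.
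5. Once it passes, grow the full culture and freeze aliquots. There is no reason to investigate epimers or reserve reagents for bulk modification.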